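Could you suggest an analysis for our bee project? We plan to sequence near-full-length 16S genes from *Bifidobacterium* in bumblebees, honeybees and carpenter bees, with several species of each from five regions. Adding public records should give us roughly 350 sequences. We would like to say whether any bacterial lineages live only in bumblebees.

Build likelihood, parsimony and Bayesian trees from one alignment, and keep only the clades all three share. In large *Endozoicomonas* datasets, these methods disagree pairwise on about two-thirds of their splits, so one tree overstates the evidence, though several host-specific clades survive. That is untested for your genus, so measure the fraction of unshared splits yourself. If your genomes show divergent 16S copies, keep the dominant type first, as an unproven precaution. Claim bumblebee specificity only for shared clades drawn solely from bumblebees, across several species and sites. Call collapsed groups unresolved.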